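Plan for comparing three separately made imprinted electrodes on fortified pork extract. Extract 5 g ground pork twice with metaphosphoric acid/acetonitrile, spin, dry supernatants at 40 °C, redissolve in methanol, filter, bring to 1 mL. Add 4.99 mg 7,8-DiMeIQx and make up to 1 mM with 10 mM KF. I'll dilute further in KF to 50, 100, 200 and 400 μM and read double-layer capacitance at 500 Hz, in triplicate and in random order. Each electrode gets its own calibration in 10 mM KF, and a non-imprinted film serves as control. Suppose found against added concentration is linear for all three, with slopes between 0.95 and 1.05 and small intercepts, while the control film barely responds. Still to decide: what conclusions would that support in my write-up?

That result would support concluding that all three electrodes measure 7,8-DiMeIQx in diluted, fortified pork extract over 50–400 μM, with proportional bias within about 5%, using calibrations made in plain KF. It would also show that this performance is reproducible across separately made, individually calibrated electrodes, and that the response depends on imprinting.

Could co-extracted fats, salts or peptides change the capacitance enough to invalidate the clean calibration? The 4.99 mg spike is about 22 μmol, so making it 1 mM takes the 1 mL of extract to roughly 22 mL. After further dilution, the measured solutions contain only about 0.2–2% extract, from which most protein has already been precipitated. More decisively, found against added tests this very question. Extract and analyte are diluted together, so interference that grew with the amount of extract would change the slope or bend the line, while a constant offset would appear in the intercept. Straight lines with slopes of 0.95–1.05 and small intercepts leave little room for either. The nearly silent control film also argues against nonspecific adsorption or a change in the electrolyte producing the signal.

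I'll report each electrode's slope, intercept and triplicate precision alongside the control response, and describe the slopes as apparent recoveries of 95–105% for analyte added after extraction. Calibration in 10 mM KF is adequate for these solutions over the tested range.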